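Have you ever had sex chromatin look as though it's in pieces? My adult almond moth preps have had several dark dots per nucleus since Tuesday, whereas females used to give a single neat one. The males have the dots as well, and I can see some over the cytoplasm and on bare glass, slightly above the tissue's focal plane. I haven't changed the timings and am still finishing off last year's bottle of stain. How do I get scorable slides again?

That sounds like stain precipitate from the old bottle. Dots on bare glass and above the tissue can't be sex chromatin, and their presence in males fits too. Assuming you're using lactic acetic orcein or aceto-orcein, dye comes out of solution as it ages and the acid evaporates, and the last few millilitres hold most of the sediment.

Let the bottle stand, draw from the top, and pass a little through fine filter paper or an acid-compatible syringe filter, such as 0.45 µm PTFE, into a clean vial. Use a new dropper, since the old one may be crusted. Keep your usual timings, but cover the slide while it stains so the drop can't dry at the edges and form more particles.

Before using more moths, put a drop each of unfiltered and filtered stain on clean slides and add coverslips. Dots in only the unfiltered drop confirm the cause. If both have them, try a drop of clean water: specks there point to dirty glass, so wash the slides and coverslips in ethanol or open a new box. If all three are clear, check your saline and fixative the same way.

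If the dots return or the filtered stain is too pale, replace it. A usual recipe is 2% orcein in equal parts lactic acid and glacial acetic acid, dissolved with gentle warming in a fume hood, cooled and filtered. I'd start a batch now anyway, keep it tightly capped, and filter a small working amount each week.

Then run one female and one male side by side. You should see a single body in the female's large tubule nuclei and none in the male's. Repeat the preps made since Tuesday where you can, because a speck over a nucleus can easily pass for the real thing.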